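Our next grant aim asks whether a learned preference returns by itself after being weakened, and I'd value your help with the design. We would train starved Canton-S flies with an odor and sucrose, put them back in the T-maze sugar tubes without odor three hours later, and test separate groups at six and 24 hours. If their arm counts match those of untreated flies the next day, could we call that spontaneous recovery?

Recovery requires an initial loss, and your feeding step would not produce one. Sucrose delivered in maze tubes leaves hungry Canton-S flies approaching the trained odor as before. Delivered in an agar housing vial, it diminishes that approach and sometimes eliminates it.

At three hours, tip the flies into 25 ml vials with 3 ml of 1% agar and a lining of sucrose-dried filter paper. Leave them for five minutes, with parallel controls on plain paper. Keep the vials away from odor sources, as an unfamiliar odor stops the weakening. Afterward, house everyone on sugar-free agar.

At each test, calculate (flies at the rewarded odor − flies at the other)/all flies. Average two groups with opposite odors rewarded per replicate, aiming for ten replicates per treatment and time.

Whether the preference returns is for your experiment to settle. First establish a gap between sucrose and control groups at six hours. Then claim recovery only if that gap narrows by 24 hours because the sucrose groups' scores rise, while controls still remember.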